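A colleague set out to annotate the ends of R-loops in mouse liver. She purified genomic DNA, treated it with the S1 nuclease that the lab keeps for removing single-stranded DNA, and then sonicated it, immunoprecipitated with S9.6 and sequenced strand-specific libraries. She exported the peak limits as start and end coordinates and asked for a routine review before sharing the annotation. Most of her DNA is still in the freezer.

The digestion should be repeated with mung bean nuclease before these coordinates are shared. Choosing a structure-sensitive enzyme was sensible, because restriction enzymes would have tied most edges to their recognition sites. However, S1 can move the apparent boundary, weaken enrichment at real R-loops and distort the strand-specific map. Mung bean nuclease takes away the unpaired strand and cuts at the junction while leaving most of the hybrid available for capture.

The existing coordinates cannot be repaired by subtracting an offset, as no general size for the error is known. Even brief S1 treatment can misplace a junction. Suitable S1 conditions may exist, but she has not validated hers.

She should begin with 5 U of mung bean nuclease in a 100 µl reaction, left overnight at 37 °C. Because that amount was set for Arabidopsis DNA and TaKaRa enzyme, she should also try somewhat lower and higher doses, choosing the one that gives crisp edges and keeps established liver peaks. Next come phenol-chloroform purification, sonication to about 250 bp, S9.6 immunoprecipitation and a single-stranded DNA library. She should annotate positions where many reads start together, because the outer limits of a peak also reflect random shearing.

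Three controls belong with the repeat. First, DNA exposed to RNase H beforehand should lose its peaks. Second, a restriction library made alongside should identify the same loci and strands, with the nuclease peaks typically narrower and far less likely to end within 5 bp of a restriction site. Third, she should build a half R-loop with a defined junction, incubate 10 ng with 20 U for ten minutes at 37 °C, and pull it down for sequencing. Read starts should concentrate at that junction.

The annotation should state that each edge is an average over many cells. It should not promise single-base accuracy across the genome, since the evidence for that is slight and the restriction comparison relies on the same antibody.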